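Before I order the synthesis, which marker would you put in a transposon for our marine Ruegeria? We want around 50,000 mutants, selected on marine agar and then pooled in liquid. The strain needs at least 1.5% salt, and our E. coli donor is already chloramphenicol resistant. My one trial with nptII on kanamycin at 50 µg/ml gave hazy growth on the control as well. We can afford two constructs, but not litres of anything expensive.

I'd use gentamicin resistance (aacC1), with spectinomycin resistance (aadA) as the second construct. Gentamicin has a good record in roseobacters, and both drugs are affordable. Your haze probably reflects sea salts weakening kanamycin. Gentamicin suffers too, so test before ordering:

1. Compare marine agar with half-strength YTSS containing 20 g/l sea salts, which meets your salt requirement and should need less drug.
2. Try gentamicin at 20, 40, 80 and 160 µg/ml, and spectinomycin, kanamycin and neomycin at 50, 100, 200 and 400. Your existing nptII covers both of the last two, so it may do if either selects cleanly.
3. Spread wild type at the density of a real mating and incubate for a week. Choose the lowest dose that stays clean.

Give each marker a promoter known to work in alphaproteobacteria, and flank it with restriction sites for cheap swapping. I'd skip tetracycline, which seawater magnesium and calcium antagonise. You also need to remove the donor, most easily by using a DAP auxotroph such as WM3064 and omitting DAP from the selection plates.

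Run a pilot mating and check twenty colonies by PCR for transposon presence and backbone loss. Then aim for about 2,000 colonies on each of 25 to 30 large plates. Scrape them straight into medium with 15% glycerol and freeze aliquots, which avoids litres of selective broth and keeps fast growers from taking over.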